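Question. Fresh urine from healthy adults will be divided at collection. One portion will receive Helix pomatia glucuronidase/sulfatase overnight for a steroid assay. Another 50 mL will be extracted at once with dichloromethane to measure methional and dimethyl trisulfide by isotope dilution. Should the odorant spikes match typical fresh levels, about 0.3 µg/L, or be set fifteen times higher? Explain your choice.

Model answer. The workflow includes a digestion, and digesting a complex sample can raise compounds whose structures give no hint of it. This enzyme treatment increases urinary methional about 11-fold and dimethyl trisulfide about 16-fold, although neither has an obvious conjugation site. The cause is unknown, and spikes for digests must be scaled to the measured increase.

However, that increase requires the measured portion to undergo the treatment. Here the urine is divided first, and the odorant portion meets neither enzyme nor incubation. A fifteenfold spike would put typical analyte-to-standard ratios near 1:15, below the usual calibration.

The spikes should therefore match fresh levels. Add 0.3 µg/L × 0.050 L, or 15 ng, of each labeled standard, extract as planned, and calibrate from 1:5 to 5:1.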